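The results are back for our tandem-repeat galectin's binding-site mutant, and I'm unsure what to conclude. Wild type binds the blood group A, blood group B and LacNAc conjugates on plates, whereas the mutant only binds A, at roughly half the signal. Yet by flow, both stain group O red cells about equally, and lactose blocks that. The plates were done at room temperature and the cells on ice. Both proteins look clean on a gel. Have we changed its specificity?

You haven't shown that yet. My best bet is that the mutant binds more weakly overall. If A is the best ligand, it would survive at reduced signal while B and LacNAc drop below what a washed plate can detect. Group O cells have no A antigen, so the mutant clearly still recognizes other glycans. Their dense, extended glycans and the cold both favour weak binding, and a saturating concentration could make the two proteins look equal.

The other serious possibility is that you've disabled one domain and are seeing the other's natural preference. That changes what the whole protein binds without giving the mutated site a new specificity. Less likely, the mutant is partly inactive at room temperature, which a clean gel wouldn't reveal.

First, titrate both proteins in threefold steps from about 3 µM to 1 nM, on plates at 4°C and room temperature, and on cells on ice. Use cold washes for the cold plate, include lactose controls, and gate on single cells, since galectins agglutinate them. If B and LacNAc binding return and all the plate curves shift by a similar factor, it's an affinity loss. If A barely shifts while the others move much further, the preference really differs on those conjugates. Half the signal at one concentration doesn't mean half the affinity.

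If B and LacNAc stay negative, try all three glycans on both polyacrylamide and albumin before calling them lost, comparing within each carrier. The mutant might need a different spacer or longer chain, even though wild type binds your current conjugates.

To see which domain is responsible, test the isolated domains, or knock out the conserved binding arginine in the untouched domain of your mutant. If that abolishes binding, the untouched domain was probably doing the work. A thermal shift assay will check stability, and repurifying on lactose agarose removes inactive protein if the mutant still sticks.

If the plates remain ambiguous, measure solution affinities for the isolated domains by fluorescence anisotropy or calorimetry. For now, I'd report that the mutation reduces binding to immobilized conjugates while preserving lactose-sensitive red cell binding, naming the carrier and both assay temperatures.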